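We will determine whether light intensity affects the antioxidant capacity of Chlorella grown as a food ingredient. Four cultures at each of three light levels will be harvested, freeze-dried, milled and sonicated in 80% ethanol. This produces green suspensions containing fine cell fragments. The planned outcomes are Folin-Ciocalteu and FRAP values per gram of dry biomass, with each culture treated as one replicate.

Cell fragments will remain in the aliquots throughout colour development. Each suspension will be mixed before pipetting, reacted completely, passed through 0.22 μm Nylon 66 and read without delay. Tubes will be started in sequence to keep incubation equal, and standards and reagent blanks will be filtered likewise.

Removing debris beforehand would risk discarding reactive material that survived extraction, whether we used a filter or a high-speed spin. In cloudy juice, the cost can be roughly a fifth to a third of the Folin response. Unequal losses across cultures could resemble an effect of light.

Whether this carries over to algae is uncertain. We will therefore split extracts from every light level and report the percentage shortfall, 100 × (1 − result clarified before / result clarified after). Early clarification will be accepted only if this is negligible throughout.

Filtered sample blanks without colour reagent will account for pigments. We will also check two dilutions and test dye binding with filtered and unfiltered reacted standards. Results will be interpreted as reducing capacity.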